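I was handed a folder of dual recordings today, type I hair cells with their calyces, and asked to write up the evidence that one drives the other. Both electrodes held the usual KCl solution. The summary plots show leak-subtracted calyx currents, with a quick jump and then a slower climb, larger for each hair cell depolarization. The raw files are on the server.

What would these plots look like if the hair cell seal had gone? They could look much the same. A pipette full of K+ would be sitting beside the calyx, expelling more with each larger command, and that can generate both the jump and the climb. So I need the raw hair cell channel for every block I intend to use, with subtraction turned off.

I'll start with holding voltage over holding current, hoping for more than about 100 MΩ. Then I'll look for membrane charging transients on small steps near −100 mV, and for voltage-dependent activation and tails on large ones. I shouldn't go by current size, because a healthy cell can conduct nearly as much as a failed electrode. A straight current-voltage plot through zero, with no membrane transients, rules a block out.

Next I'll see whether the calyx jumps equally at on and off, and whether its slow time constant falls within about 10% of that from stepping the calyx itself by +10 mV. Either would point toward ejected K+. Partial failures could be subtler, so I'll trust the presynaptic checks most. Blocks lacking that channel can't support the claim.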